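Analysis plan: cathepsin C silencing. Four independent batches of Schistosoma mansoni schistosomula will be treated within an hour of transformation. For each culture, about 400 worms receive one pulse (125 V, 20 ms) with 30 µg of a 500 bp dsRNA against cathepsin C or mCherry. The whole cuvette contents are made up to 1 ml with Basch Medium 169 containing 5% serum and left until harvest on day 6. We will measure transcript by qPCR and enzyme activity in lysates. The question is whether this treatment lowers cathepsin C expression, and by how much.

Because the whole cuvette goes into culture, the worms spend six days in medium supplied with 30 µg/ml dsRNA, which is a full soaking dose. Delivery becomes a concern when newly transformed worms are washed straight after the pulse. Gut transcripts then barely fall, probably because most silencing depends on ingested dsRNA. Nothing is removed here, so we will keep the protocol and use the standard paired analysis.

1. We will record viability in every culture at harvest and treat the batch as the unit of replication.
2. We will use qPCR primers outside the dsRNA region, so that leftover template DNA cannot mask knockdown. We will confirm amplification efficiency and reference gene stability.
3. After averaging technical replicates, we will calculate ΔCt as target Ct minus reference Ct. Within each batch, we will subtract the mCherry ΔCt from the cathepsin C dsRNA ΔCt.
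4. We will test the mean difference, d, against zero with a two-sided t test at 5%. Knockdown is 1 − 2^(−d), and the 95% confidence limits convert in the same way.
5. We will report s, the standard deviation of the differences. About 8(s/d)² + 2 batches give 80% power, so four are adequate under our planning assumptions of s = 0.5 and d = 2, or 75% knockdown.
6. We will compare enzyme activity within batches and measure untargeted transcripts to check specificity. Worms that look normal will not be counted as evidence of failed silencing.

We expect a reduction of roughly three quarters or more. That expectation rests on limited evidence, and results elsewhere are mixed, so the analyst should check it against our own confidence interval. The estimate will be reported as the effect of the complete treatment, which answers our question without extra delivery arms.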